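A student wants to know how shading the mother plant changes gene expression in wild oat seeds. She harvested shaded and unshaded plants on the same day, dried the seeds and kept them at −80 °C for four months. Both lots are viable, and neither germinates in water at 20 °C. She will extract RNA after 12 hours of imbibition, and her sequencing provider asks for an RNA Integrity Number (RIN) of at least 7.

Both lots spent those four months frozen and remain dormant.

**1. When would storage history change her plan?**

Months of warm, dry afterripening can leave imbibed seeds about two RIN units below dormant ones, despite full germination. A routine cutoff can then reject an entire treatment.

**2. Does that apply here?**

No. Neither lot was stored warm or is switching toward germination, so she has no reason to forecast that gap.

**3. How should she proceed?**

She should extract both lots together, keep the cutoff of 7 and re-extract any sample that fails.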